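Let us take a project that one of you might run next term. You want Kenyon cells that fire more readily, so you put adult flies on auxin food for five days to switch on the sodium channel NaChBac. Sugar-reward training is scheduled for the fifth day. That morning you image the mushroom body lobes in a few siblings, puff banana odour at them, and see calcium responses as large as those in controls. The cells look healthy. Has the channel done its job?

Count spikes against injected current, and do it on day five. Patch about ten somata per group in vivo, with auxin-fed flies lacking the channel as controls. Hold near −60 mV and give one-second steps from −40 to +100 pA, 10 pA apart, adjusting until controls fire reliably. Count only fast, narrow events, and tally plateaus longer than 100 ms separately. You have succeeded if the same current gives more spikes. If it gives fewer, with input resistance unchanged, you have suppressed the cells.

Why weren't those bright lobes enough? After several days of NaChBac, Kenyon cell axons and dendrites can regain normal calcium responses while hardly spiking at all. Slow depolarisations probably open calcium channels, and local compensation boosts the influx, though that explanation is inferred. NaChBac does excite some other neurons, so test each cell type.

If you cannot patch, move the objective to the cell bodies, where the deficit persists. Average odour-evoked ΔF/F over every soma, including the silent ones. Should you find suppression, pick another tool and test it the same way.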